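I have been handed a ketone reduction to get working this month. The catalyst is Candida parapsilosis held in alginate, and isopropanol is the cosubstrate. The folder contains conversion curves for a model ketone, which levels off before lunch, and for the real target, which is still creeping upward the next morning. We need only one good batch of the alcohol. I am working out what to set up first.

Each of those curves comes from cells sitting in a gel crosslinked by a metal ion, so it reflects that ion as well as the yeast. I would normally reach for calcium. Yet fresh zinc beads can push a sluggish ketone considerably further, even one carrying an amine. The model ketone would hide this because it plateaus quickly either way.

Should I worry about poisoning the cells? Perhaps viability hardly matters, since their zinc-containing reductase can recycle NADH from isopropanol itself. The mechanism is unproven, and I would not carry the argument over to glucose. Zinc beads do fade faster on reuse, but I need them once.

I will therefore start with zinc and keep calcium as my control. I will drip one slurry into chilled 2% w/v baths of each chloride, cure for 12 hours and wash three times in Tris. Then I will follow the real target at 2, 4, 8 and 24 hours with equal loadings. The evidence covers just one strain, so I want duplicates and enantiomeric excess before committing material.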